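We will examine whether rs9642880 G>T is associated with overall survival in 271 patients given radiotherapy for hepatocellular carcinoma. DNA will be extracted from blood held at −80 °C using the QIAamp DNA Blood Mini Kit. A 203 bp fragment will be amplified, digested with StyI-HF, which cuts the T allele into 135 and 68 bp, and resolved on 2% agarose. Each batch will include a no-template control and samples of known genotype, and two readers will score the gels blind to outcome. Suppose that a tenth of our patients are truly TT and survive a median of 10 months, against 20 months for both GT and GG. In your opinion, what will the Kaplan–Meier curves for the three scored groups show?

The curves depend on whether the scored groups match the true genotypes. Complete digestion gives 203 bp for GG, 135 and 68 bp for TT, and all three bands for GT. The 68 bp band may be faint, but the other two separate readily on 2% agarose and suffice for scoring.

Incomplete digestion could make TT look like GT. Erasing the survival difference would require most TT samples to be miscalled, and a failure that extensive should show in each batch's known T-bearing controls. Occasional failures would matter little. If five of the roughly 27 TT patients entered a GT group of about 115, those remaining would still have a 10-month median, and the GT curve would barely move. Exchanges between GT and GG would change nothing, because their survival is the same.

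The Kaplan–Meier plot should therefore show the TT curve falling faster and crossing 50% near 10 months, while the GT and GG curves largely overlap and cross near 20 months. The TT curve will have coarser steps and wider confidence limits. This is a recessive pattern with a hazard ratio of roughly 2, probably significant by log-rank test if follow-up captures most deaths.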